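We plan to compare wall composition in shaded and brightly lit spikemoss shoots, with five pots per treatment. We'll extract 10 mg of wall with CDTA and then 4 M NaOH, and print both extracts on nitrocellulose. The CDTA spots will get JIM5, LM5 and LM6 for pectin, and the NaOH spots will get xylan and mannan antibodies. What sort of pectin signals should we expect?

Each of your antibodies will see just one extract, so the layout assumes that you know where each polymer comes out. But what a solvent releases depends on the material as well as the polymer. When a target ends up in a fraction that nobody tests for it, the result looks just like scarcity.

Your untested fraction for pectin is the NaOH extract. Most land plants examined give up pectin more readily to CDTA, but spikemosses, for unknown reasons, release their homogalacturonan, galactan and arabinan epitopes effectively only in NaOH. Expect faint or blank pectin spots under both light regimes. You could miss a real response to shade and describe the walls as poor in pectin.

Give all the pectin antibodies to the NaOH spots first, adding CDTA as stocks allow. That includes JIM5. Although it prefers partly methyl-esterified homogalacturonan and alkali removes esters, it still detects the polymer in spikemoss extracts made with 4 M NaOH. Its performance after alkali varies between labs, so run LM19, which recognises unesterified homogalacturonan, beside it on the NaOH spots.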